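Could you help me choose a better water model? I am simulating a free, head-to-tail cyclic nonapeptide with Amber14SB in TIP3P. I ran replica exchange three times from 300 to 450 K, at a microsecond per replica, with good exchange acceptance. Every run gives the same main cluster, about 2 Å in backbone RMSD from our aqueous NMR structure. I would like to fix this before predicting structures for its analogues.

Keep your water model for now. Escaping a ring conformation can require neighboring ψ angles to flip together, which may hardly ever happen with Amber14SB at 450 K. All three runs faced that barrier, so they could agree while stuck.

1. Identify the φ, ψ and ω angles that differ from the NMR structure and plot them over time. Missing or one-way transitions mean the populations have not equilibrated.
2. Raise the top temperature until crossings recur, leaving force field and water alone. If the cluster shrinks at 300 K, trapping is implicated.
3. In separate tests, switch to simulated tempering and put Amber96 ψ parameters into Amber14SB.

Suspect the model's equilibrium preferences only if the cluster still dominates despite reversible crossings.

For the analogues, run Amber96 and Amber14SB in generalized Born solvent, each with both samplers. Combine equal numbers of equilibrated 300 K frames, align and cluster them, and take the largest cluster's centroid. Wrong basins tend to vary between protocols, whereas the native one recurs. Support for this comes mostly from rigid peptides, so try it on your known structure first.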